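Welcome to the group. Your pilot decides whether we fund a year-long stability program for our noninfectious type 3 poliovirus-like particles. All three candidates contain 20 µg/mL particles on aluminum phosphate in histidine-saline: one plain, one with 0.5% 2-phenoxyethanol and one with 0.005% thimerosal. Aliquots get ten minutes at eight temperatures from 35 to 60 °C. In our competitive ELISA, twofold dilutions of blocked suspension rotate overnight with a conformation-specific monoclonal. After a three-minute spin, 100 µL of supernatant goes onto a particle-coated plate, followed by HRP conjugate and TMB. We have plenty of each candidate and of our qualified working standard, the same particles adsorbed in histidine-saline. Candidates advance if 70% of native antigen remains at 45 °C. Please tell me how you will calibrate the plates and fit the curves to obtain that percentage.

My first thought is to read everything against the working standard, but that assumes only native antigen changes the signal. Aluminum phosphate could adsorb antibody, though it is blocked and common to standard and candidates. Histidine and saline match too. The preservatives do not, and being soluble, they survive the spin and travel with the antibody onto the plate.

Could they inhibit HRP? With normal washing they are gone before the conjugate arrives. But they spend the night with the monoclonal and then contact the coated particles. Phenoxyethanol might perturb binding. Thimerosal worries me more, because it reacts with thiols and can damage native poliovirus antigen. Damage in the candidate is what I want to measure. Damage to the coating would reduce antibody capture, which a competitive assay reads as more antigen in the sample. That risks flattering the thimerosal candidate.

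Using each candidate's unheated material as its reference helps, but does not fully cancel this. A heated sample with less antigen reaches the curve's midpoint at a lower dilution, and so carries more preservative there. I need the preservative to be constant across dilutions, and we have enough material to match the calibrators.

So I will run each candidate's unheated series on every plate with its heated samples, diluting both in that candidate's own preservative-containing buffer, with matching antibody-only and blank wells. The working standard in plain buffer will track plate performance. If a preservative substantially depresses the antibody-only signal, I will wash it out of heated and unheated suspensions alike and assay them in plain buffer.

I will fit four-parameter logistic curves against log dilution, sharing slope and asymptotes within each candidate where they are parallel. Percent remaining is 100 times the heated midpoint dilution factor divided by the unheated one, measured directly at 45 °C and reported with a confidence interval against the 70% cutoff. I am confident in this calibration, although the interference itself is only a risk.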